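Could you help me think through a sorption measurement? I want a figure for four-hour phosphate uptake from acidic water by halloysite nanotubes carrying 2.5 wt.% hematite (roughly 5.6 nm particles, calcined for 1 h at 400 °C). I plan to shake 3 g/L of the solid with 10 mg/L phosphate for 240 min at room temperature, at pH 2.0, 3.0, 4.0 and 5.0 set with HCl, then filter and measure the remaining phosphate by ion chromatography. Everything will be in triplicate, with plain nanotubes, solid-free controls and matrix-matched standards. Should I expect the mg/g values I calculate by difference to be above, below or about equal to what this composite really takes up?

If your numbers were wrong despite clean controls, I would look first at the iron, since neither the solid-free flasks nor the plain nanotubes contain any. Acid could strip hematite, and dissolved iron could then trap phosphate in the alkaline chromatography eluent, mimicking uptake.

Your suspension holds about 0.9 mM iron against 0.1 mM phosphate. Calcined hematite dissolves slowly in 0.01 M HCl at room temperature, even as small particles, and adsorbed phosphate tends to protect it. As a rough estimate, I would expect under 1% to dissolve in four hours at pH 2, and much less at higher pH. Even a full 1%, hiding phosphate one for one, would add only about 0.3 mg/g, so the likely error is smaller and confined to pH 2. Any sites lost would simply be part of the composite's real performance at that pH.

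Fines passing the filter could bias uptake downward, but they would need to carry several percent of the bound phosphate, which is unlikely with a clear filtrate.

Expect your values to be about equal to the real four-hour uptake. Record the final pH, and remember that this dose caps the result at 3.3 mg/g, so it describes uptake under these conditions rather than maximum capacity.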